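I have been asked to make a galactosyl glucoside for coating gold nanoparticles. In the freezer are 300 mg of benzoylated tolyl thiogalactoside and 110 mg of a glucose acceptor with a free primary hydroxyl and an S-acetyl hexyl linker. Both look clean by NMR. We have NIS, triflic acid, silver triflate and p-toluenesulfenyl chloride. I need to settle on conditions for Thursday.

My habit would be to dissolve both sugars together and add promoter. But that linker is a thioester, and a reagent chosen to attack the donor's sulfur may attack it too. I could get almost no product with either promoter system. So I will use up the promoter on the donor before the acceptor goes in.

I will stir the donor alone in dry dichloromethane (0.1 M) over 4 Å sieves for 30 minutes and cool to −78 °C. Next come 3 equivalents of AgOTf and, five minutes later, exactly 1.0 equivalent of p-TolSCl. Any extra would be waiting for my linker.

Only when the color has faded and TLC shows no donor will I run 0.9 equivalent of acceptor down the cold wall. Then I will warm to −20 °C over an hour and quench with diisopropylethylamine once the acceptor is gone.

Around 70% is plausible, but the evidence is narrow and the mechanism inferred. I will try 10 mg of acceptor first, checking the product's mass and its S-acetyl singlet near 2.3 ppm.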